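Extracting phytoplankton is meant to reveal which forms of selenium the cells hold inside. I read that saline washes leave selenite stuck to their surfaces, so it enters the extract and is reported as internal. Washing with phosphate lowers it, probably by competing for the binding sites.

Fluorescence correlation spectroscopy has the reverse trouble. It follows cell-surface receptors through flickers in brightness, but its focus is much deeper than the membrane, so receptors inside the cell can be tallied as surface ones. Both methods sample more territory than the answer's label admits.

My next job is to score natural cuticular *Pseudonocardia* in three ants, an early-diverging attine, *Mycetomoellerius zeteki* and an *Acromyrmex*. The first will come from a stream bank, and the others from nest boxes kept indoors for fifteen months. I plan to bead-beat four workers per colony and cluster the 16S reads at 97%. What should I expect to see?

All three could well be positive, for different reasons. My homogenate is like the overdeep focus, and gut bacteria are the internal receptors. Early-diverging attines can carry gut *Pseudonocardia* within the same cluster as the cuticular kind, so I would credit them with a coating they lack. Copying the selenium wash would be useless, as the outside is what I want.

Neither reading predicts the second problem. Captive *M. zeteki* can bear cuticular *Pseudonocardia* missing from wild Panamanian workers, probably because its glands feed newcomers. The *Acromyrmex* positive should be native, but that genus's years of retention say nothing about its shelfmate.

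I'll preserve newly emerged workers and foragers from several wild colonies at collection, then sequence propleural plates apart from guts. I expect only *Acromyrmex* to have consistently positive plates. Well-sampled negative field plates will count as absence, whatever the boxes yield.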